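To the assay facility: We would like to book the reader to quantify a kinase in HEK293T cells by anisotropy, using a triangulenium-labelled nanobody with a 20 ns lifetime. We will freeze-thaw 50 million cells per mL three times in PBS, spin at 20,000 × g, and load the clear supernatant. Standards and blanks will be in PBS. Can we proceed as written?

Please revise it first, because your samples and references differ in more than the quantity you want. Whenever such a difference feeds the score, the group carrying it looks falsely special. Disease genes, for example, seem unusually wired beside random genes partly because they come from biological functions with unusual wiring.

Your PBS standards are the unmatched controls. Only the samples contain DNA and RNA, which raise the reading, probably by making the liquid more viscous. You would overestimate the kinase and claim too low a detection limit.

A clear supernatant still holds these nucleic acids, so digest them before attributing any background to our optics. Lyse with 5 mM MgCl2 and EDTA-free protease inhibitors, add a Benzonase-type nuclease for 90 minutes at 37 °C, and then spin. Confirm by immunoblot that the kinase survives. Make standards in identically digested knockout lysate, and calculate the limit as 3.3σ/slope, taking σ from digested, target-free blanks.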